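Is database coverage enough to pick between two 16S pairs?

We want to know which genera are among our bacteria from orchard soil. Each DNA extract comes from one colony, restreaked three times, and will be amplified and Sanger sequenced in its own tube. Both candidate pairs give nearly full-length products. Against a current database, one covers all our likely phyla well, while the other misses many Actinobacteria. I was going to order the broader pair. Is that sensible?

Yes, order the broader pair.

Coverage becomes a shaky guide when many taxa share a PCR and you interpret their read shares as abundances. Each share then depends on how well that taxon amplifies relative to the others, so even a group with poor predicted coverage can end up in excess. That kind of survey calls for checking against group-specific qPCR.

Your tubes each contain DNA from one purified isolate. No other taxa compete with it, and you are not estimating proportions from reads. You only need enough clean product to sequence, and broad coverage is a sensible way to improve the odds of getting it. An isolate that amplifies modestly gets the same name as one that amplifies strongly.

Run the PCRs with a positive control and a no-template control, confirm a single band of the expected size, clean up the products and sequence from both ends. Trim and assemble the traces, then compare them with type-strain sequences. If an isolate gives no band, check its DNA and try another pair.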